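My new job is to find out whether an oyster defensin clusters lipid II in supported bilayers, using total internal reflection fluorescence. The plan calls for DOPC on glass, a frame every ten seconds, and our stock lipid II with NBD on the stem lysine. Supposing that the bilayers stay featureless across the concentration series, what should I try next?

Every sample would depend on the same altered version of a small target. Hanging something on a molecule changes the surface its partners meet, and may stop an interaction while the molecule still looks abundant and properly placed.

I'm reminded of clock research in mouse brain slices. Where luciferase is fused to the clock protein PER2, adding its partner CRY1 slows the rhythm less than where PER2 is native, despite similar untreated rhythms. Possibly the fusion alters their interaction, though the mouse lines may differ in other ways.

My reporter is also attached to one of the partners. If this defensin holds the pentapeptide, I could get bright, even bilayers and wrongly abandon the clustering idea. That is only a suspicion here, but the lysine probe does miss clustering by one fungal defensin in vesicles, probably because of the dye, even though that side chain stays mobile in the complex.

Having no membrane data that clear the stem, I'll move the label first. I'll click NBD-alkyne onto lipid II carrying an azide at the tail's far end, leaving the headgroup untouched. Whatever that shows, I'll run atomic force microscopy with 1 mol% native lipid II, alongside bilayers containing none.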